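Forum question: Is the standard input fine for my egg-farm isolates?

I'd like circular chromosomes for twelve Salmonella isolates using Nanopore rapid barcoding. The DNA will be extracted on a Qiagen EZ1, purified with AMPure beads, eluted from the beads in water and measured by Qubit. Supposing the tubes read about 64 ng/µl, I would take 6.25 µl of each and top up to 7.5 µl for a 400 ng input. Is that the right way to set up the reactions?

Best answer: Yes, your setup is right. Volume becomes a problem when DNA goes straight from the EZ1 into a rapid library, where bench experience shows that more than 2 µl of eluate inhibits the reaction. Your DNA will have been bound to beads, washed and recovered in water. That step leaves behind both the original elution buffer and the extraction carryover, so it deals with the inhibitor whichever is the source. Mix 6.25 µl of DNA with 1.25 µl of water and barcode the full 400 ng.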